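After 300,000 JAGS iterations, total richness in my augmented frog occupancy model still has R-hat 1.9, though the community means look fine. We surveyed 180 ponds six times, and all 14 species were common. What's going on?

Most likely, the inclusion indicators that sum to total richness are mixing very slowly. In JAGS with a Beta(0.001, 1) prior on omega, this can happen when almost no species were missed, as your survey suggests, even though the community means converge. Check your prior, since others may behave differently. A plausible but untested reason is that an indicator can switch only while its species occupies no sampled pond, which is very improbable for an included species across 180 ponds.

Tabulate the richness draws you already have, chain by chain. In jagsUI, assuming the node is called N, use lapply(fit$samples, function(x) table(x[, "N"])). Then read the result alongside the trace plot:

- If every chain is almost entirely at 14, rare excursions can inflate R-hat, but stuck chains can also look precise. Do a short rerun with the augmented indicators started all off, all on and at random, with matching occupancy states. If all settle at 14, confirm that omega and the community standard deviations have R-hat below about 1.05 and effective sample sizes of several hundred, then use the run you have.
- If chains spend long stretches at different values, the richness interval is unreliable. Look also for a community standard deviation rising with richness, which lets the model invent nearly undetectable species. If so, try half-normal priors with a scale of about 1.5 on those standard deviations and a non-centred parameterisation, then check that your conclusions hold under a wider prior.

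Report that 14 species were observed and mention any persistent sticking. The proportion of draws equal to 14 gives the posterior probability that none was missed only if the chains mix. As a separate check, average the chance of missing a species, (1 - psi * (1 - (1 - p)^6))^180, over the fitted community distributions. The estimate applies to species resembling those your survey detects, so it cannot rule out a frog that calls outside your sampling season.

More iterations are unlikely to help. If your real interest is occupancy or richness per pond, or if mixing stays poor, drop the augmentation and fit the 14 recorded species, which will also run faster.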